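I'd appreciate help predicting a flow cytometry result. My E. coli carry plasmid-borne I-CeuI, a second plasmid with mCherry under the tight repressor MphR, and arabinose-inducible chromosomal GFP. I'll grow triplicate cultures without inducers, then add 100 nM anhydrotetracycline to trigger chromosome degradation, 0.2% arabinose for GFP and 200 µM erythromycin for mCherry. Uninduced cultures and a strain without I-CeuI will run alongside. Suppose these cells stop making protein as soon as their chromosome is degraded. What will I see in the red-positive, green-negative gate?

The detail to notice is that all three inducers go in together, while making I-CeuI and degrading the chromosome takes time, roughly tens of minutes or longer. Cells could therefore make some mCherry before they shut down, and that stable protein would persist. To fill your gate, however, they would have to become red while staying green-negative. GFP is being strongly induced by 0.2% arabinose during the same window, and tight MphR repression means there is little mCherry beforehand. Cells that stop early should be dark in both channels, and those that last long enough to become clearly red should generally be green too.

So expect the red-positive, green-negative gate to be nearly empty, close to the uninduced background in all three replicates. Most cells with degraded chromosomes will be double-negative or dim in both colours, and any that escape cutting will be double-positive, like the induced strain without I-CeuI. A distinct, brightening red-only population would require continued plasmid expression after chromosome loss, which your assumption rules out.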